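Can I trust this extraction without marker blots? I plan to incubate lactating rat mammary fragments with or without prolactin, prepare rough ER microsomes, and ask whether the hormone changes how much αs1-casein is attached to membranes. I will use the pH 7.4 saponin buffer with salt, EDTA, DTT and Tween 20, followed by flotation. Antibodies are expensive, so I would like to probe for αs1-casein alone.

Yes, that buffer works in rat mammary rough microsomes, and it is the right choice. It leaves little or no detectable β-casein, while some αs1-casein still floats and is probably membrane-bound. Carbonate at pH 11.2 leaves a little luminal β-casein even with saponin, DTT and 1 M KCl, and that residue can float with membranes.

You do still need the markers. An αs1-casein band alone cannot distinguish more binding after prolactin from less complete emptying of that sample. Process both groups together at 4°C with protease inhibitors.

1. Incubate 100 µg of microsomal protein for 30 minutes in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Keep every ingredient, and resist adding extra Tween 20, because re-extraction at 1% (w/v) removes some of the retained αs1-casein.
2. Spin for 1 hour at 110,000 g. Keep the supernatant and wash the membranes in 10 mM HEPES pH 7.4.
3. Make sucrose solutions in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Adjust the membranes to 60% sucrose in 2 ml, layer on 2 ml of 40% and 0.5 ml of 10%, and spin for 15 hours at 35,000 g.
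4. Collect 1 ml fractions from the top. The first three contain the floated membranes, but the third takes in some loading layer, so demand enrichment over the lower fractions.
5. Blot the supernatant, fractions and pellet alongside an unpermeabilised control. Calnexin must float, and both β-casein and protein disulfide isomerase (PDI) must be released.

The β-casein blot matters most, since losing PDI does not show that casein has left. Budget for all three marker antibodies, and compare the prolactin and control samples once both pass.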